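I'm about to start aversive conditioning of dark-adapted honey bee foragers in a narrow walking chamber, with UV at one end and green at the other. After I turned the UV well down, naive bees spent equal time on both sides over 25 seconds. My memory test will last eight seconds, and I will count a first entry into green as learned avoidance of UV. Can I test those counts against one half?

No, because untrained bees may already favour green. UV seems to hold bees longer, so equalising time tends to dim it until only about a third enter it first. That figure may differ in your chamber.

Run eight second trials at several intensity ratios, fit the fraction entering UV first against log ratio, and take the 0.5 point. This remedy is untested, so confirm it with fresh bees. Separately plot occupancy each second. If a bias remains, judge learning against the first choices and time courses of controls given identical light exposure.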